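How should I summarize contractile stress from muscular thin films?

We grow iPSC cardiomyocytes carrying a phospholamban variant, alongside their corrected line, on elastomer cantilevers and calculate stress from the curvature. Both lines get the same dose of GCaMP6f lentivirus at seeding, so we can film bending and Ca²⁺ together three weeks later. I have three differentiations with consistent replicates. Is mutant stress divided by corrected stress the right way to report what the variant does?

Every film has spent three weeks expressing a Ca²⁺-binding protein, and your variant disturbs Ca²⁺ handling. Sustained buffering can relieve damage in mutant cells while slightly weakening healthy ones. Equal doses therefore need not cancel, and your ratio could hide much of the deficit.

Divide each line's next differentiations into untransduced, empty-vector and GCaMP6f films, matching viral dose, age, pacing and bath Ca²⁺. Within each arm, calculate R = mean mutant stress / mean corrected stress. Report 1 − R from the untransduced films as the variant's effect.

Compare empty-vector with untransduced films to check the virus itself. Then calculate I = R(sensor) / R(empty vector), taking its confidence interval from the genotype-by-vector interaction on log stress, with batch in the model. A value above one indicates masking. Absolute stresses will show whether mutants improved, controls declined, or both.

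Evidence for this bias comes from one patient background, so let these arms establish its size and direction in your cells. Meanwhile, describe your current deficit as conditional on GCaMP6f expression and possibly a substantial underestimate.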